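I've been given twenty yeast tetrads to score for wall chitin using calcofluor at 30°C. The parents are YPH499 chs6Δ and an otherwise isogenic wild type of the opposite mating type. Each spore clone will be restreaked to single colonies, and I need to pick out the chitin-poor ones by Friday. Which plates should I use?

Mixed clones are the obvious worry, but restreaking deals with them. I also notice that one test strength will sort everything into yes or no, which can bury weak responses below a threshold. That's probably why partial suppressors of chs6Δ can look resistant on YPD with 50 µg/mL calcofluor. Finding them takes neutral-buffered synthetic complete medium at that dose, since doubling the dye on YPD can inhibit trafficking mutants without extra chitin.

But that problem needs an intermediate class, and no suppressor segregates in this cross. Every spore is either wild type or plain chs6Δ. I'll use ordinary YPD with 50 µg/mL, spot both parents alongside, and score on days two and three, expecting two resistant clones per tetrad.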